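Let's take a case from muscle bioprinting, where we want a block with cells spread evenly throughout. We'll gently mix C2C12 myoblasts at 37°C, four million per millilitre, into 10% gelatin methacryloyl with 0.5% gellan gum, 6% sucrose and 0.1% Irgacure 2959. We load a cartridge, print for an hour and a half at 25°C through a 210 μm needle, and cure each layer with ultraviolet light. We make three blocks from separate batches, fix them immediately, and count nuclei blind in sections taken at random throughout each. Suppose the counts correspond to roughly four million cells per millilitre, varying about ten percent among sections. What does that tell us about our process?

An hour and a half in a cartridge raises the possibility that cells sink towards the needle, enriching early layers and depleting later ones. To matter, they would have to travel millimetres. In a watery medium they readily would, since a myoblast settles at roughly a few micrometres per second. This ink, however, contains 10% gelatin methacryloyl, which thickens sharply or physically gels around 25°C, and gellan gum, which adds viscosity and yield stress. The sucrose and polymer also bring its density closer to that of the cells. Even treating it as a simple liquid a thousand times more viscous than water gives a rough settling distance of only tens of micrometres over the print. The warm interval during loading is short by comparison.

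The counts agree with this estimate. Sections were sampled throughout each block, so substantial settling would have appeared as a wide spread between crowded and sparse sections. Variation of ten percent leaves little room for that, particularly since counting a few hundred nuclei per section would contribute roughly five to seven percent by chance alone.

Needle shear and repeated ultraviolet exposure could injure cells, and a recently killed cell would still have a countable nucleus after immediate fixation. That limits any claim about survival, but does not affect the question of where the cells were placed. Immediate fixation actually helps, because growth and migration have had no time to alter the distribution.

The process therefore does what was wanted. Across three separate batches, it delivers approximately the intended four million cells per millilitre, spread evenly to within about ten percent at the scale of the sections, with no sign of important settling or cell loss over the 90-minute print. No change to mixing or printing is needed for uniformity.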